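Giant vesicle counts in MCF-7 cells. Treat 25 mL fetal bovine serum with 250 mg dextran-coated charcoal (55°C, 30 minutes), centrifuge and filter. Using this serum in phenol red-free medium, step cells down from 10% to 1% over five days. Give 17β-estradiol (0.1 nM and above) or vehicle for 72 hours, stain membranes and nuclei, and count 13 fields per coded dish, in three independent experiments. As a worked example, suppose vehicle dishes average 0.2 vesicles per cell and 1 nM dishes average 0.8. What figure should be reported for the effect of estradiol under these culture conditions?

The arithmetic is 0.8 divided by 0.2, but I first want to know whether the vehicle dishes are a fair low-estrogen baseline. MCF-7 cells respond to picomolar estradiol, so leftover steroid could raise the control count and shrink the apparent effect.

The charcoal dose is 10 mg per mL of serum, which is a substantial treatment. As a rough estimate, if the serum starts with up to 100 pM estradiol and stripping removes 90%, then 1% serum supplies about 0.1 pM. That is ten thousand times below the 1 nM dose, and well below the several to tens of picomolar needed for a half-maximal response. Stripping would have to fail almost entirely to bring the medium to even 1 pM. Estrogen sulfates can survive charcoal better and be converted by the cells, but they too are diluted a hundredfold, and the weak estrogenic contribution from phenol red has been removed.

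I also wonder about hormone retained in the cells from their earlier medium. Five days of stepping down allows repeated washout and receptor turnover, and the controls have another three days without added hormone before counting. Some basal signalling may persist, but it is unlikely to be large, and the rise to 0.8 shows that the response was not already saturated. Adding fulvestrant to vehicle dishes would test whether the remaining 0.2 depends on the receptor, but that is a separate question from what added estradiol does in this medium.

I would report a fourfold increase in giant vesicles per cell, from 0.2 to 0.8, after 72 hours with 1 nM estradiol compared with vehicle, in phenol red-free medium containing 1% charcoal-stripped serum. That is an absolute increase of 0.6 vesicles per cell, or 300%, with the uncertainty calculated from the three independent experiments. No correction for residual steroid is needed.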